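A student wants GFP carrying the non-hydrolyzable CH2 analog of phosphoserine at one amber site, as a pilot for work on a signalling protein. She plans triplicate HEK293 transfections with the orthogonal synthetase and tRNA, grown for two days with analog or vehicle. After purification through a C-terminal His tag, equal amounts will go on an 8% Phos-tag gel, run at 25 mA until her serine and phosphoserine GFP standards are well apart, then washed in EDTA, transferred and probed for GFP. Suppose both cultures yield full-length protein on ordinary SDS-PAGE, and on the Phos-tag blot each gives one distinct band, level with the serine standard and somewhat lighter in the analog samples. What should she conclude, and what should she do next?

Full-length GFP in the vehicle culture shows that the amber codon is being read without the analog. The likeliest reason is that the synthetase also accepts its original substrate, phosphoserine, which HEK293 cells make during serine biosynthesis. Cellular phosphatases can then remove the phosphate from GFP, leaving ordinary serine. Readthrough by a natural tRNA would also give an unshifted band. Neither full-length protein nor recovery through the C-terminal tag therefore demonstrates analog incorporation.

The analog itself cannot be hydrolysed to serine. It could conceivably comigrate with serine GFP, but its phosphonate should still bind Phos-tag, so some retardation is expected, even if it differs from that of phosphoserine. A general failure of separation or transfer is unlikely, provided both standards appear well apart on the blot. The His tag may interact with the gel's metal, but it is common to both samples.

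The lighter band needs more care. Reduced expression would not explain it if equal amounts of GFP were loaded. Differences in purity or blotting could, but so could an analog-containing fraction that smears, stays near the top or transfers poorly because it binds Phos-tag differently. The phosphoserine standard does not test that behaviour. A minority of the desired product thus remains possible, although a modest intensity difference is weak evidence for it.

She should conclude that the visible protein is probably serine GFP and that analog incorporation is unproven. Before repeating any transfections, she should submit the existing analog and vehicle preparations for LC-MS/MS of the peptide spanning the site, distinguishing serine, the analog at +78 Da, phosphoserine at +80 Da and other readthrough residues. If serine dominates, the pilot should be repeated in PSAT1-knockout cells supplied with serine, to deplete the competing phosphoserine, before she moves to the signalling protein.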